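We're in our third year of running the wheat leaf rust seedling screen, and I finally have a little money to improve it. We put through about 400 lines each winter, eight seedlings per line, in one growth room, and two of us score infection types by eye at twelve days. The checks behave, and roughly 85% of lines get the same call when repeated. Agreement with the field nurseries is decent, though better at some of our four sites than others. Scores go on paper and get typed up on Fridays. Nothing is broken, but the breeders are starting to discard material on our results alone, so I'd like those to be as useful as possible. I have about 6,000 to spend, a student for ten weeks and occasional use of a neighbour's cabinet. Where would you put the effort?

I'd put it into finding out whether the breeders are discarding good lines. Seedling tests largely miss adult plant resistance, including Lr34 and Lr46, however repeatable the scoring.

Spend about 3,500 on field testing 60 to 80 seedling-susceptible lines at all four sites and running adult plant resistance markers. Put 2,000 towards pathotyping rust from the sites that agree least, since their races may differ from yours, and test those isolates in the neighbour's cabinet. Use the rest for barcodes and direct score entry.

Have the student start with your existing records, counting by site how often seedling-susceptible lines held up in the field. Until you know that rate, ask the breeders to discard only after a repeat susceptible call and a pedigree or marker check.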